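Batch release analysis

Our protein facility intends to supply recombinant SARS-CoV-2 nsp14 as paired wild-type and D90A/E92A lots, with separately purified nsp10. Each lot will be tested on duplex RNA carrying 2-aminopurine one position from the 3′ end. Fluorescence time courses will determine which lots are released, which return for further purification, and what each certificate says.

A rising mutant trace will not automatically fail a lot, as that could waste good protein. Slow, nsp10-dependent fluorescence occurs with one or more preparations, while FRET and gel assays elsewhere show none. Given this disagreement, every lot will be measured.

Five reactions will be compared: no enzyme, nsp10 only, mutant only, mutant with nsp10, and wild type with nsp10. We will use 10 µM duplex, 0.1 µM nsp14 and 1 µM nsp10 at 30°C, with excitation at 310 nm and emission at 380 nm. Reading will continue long after wild type levels off, and a valid run requires a flat blank.

Any subunit that rises about as much alone as the mutant mixture will be repurified. A rise needing both will prompt a repeat with fresh mutant from equipment never used for wild type, because carried-over wild type also responds to nsp10.

Lots whose rise is reproduced will ship with their nsp10-dependent activity stated. Only lots whose mixtures follow the blank will ship as inactive controls, with the conditions and a detection limit from wild-type dilutions.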